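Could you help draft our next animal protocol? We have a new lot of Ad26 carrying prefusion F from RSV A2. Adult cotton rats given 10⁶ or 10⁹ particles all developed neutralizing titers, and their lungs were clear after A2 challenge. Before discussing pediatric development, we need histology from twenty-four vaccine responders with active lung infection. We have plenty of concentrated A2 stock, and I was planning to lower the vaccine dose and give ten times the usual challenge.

Leave the concentrated A2 in the freezer. Even after low vaccine doses, nearly all responders resist matched lung infection, and a tenfold inoculum tends to raise alveolitis in vaccinees and controls alike. You need borderline immunity together with a subgroup B challenge.

1. Use 10⁵ pfu of RSV B Wash 18537, given seven weeks after immunization, with necropsy five days later.

2. Assign most vaccinees to 2×10⁵ to 6×10⁵ particles. Expect at best about half to be informative near the bottom, fewer near the top, and almost none at your present doses, which cross-protect.

3. Verify this with the new lot, because the window is narrow and has been established for only one vaccine and strain. Space pilot doses two- to threefold apart and choose one where around three quarters seroconvert.

4. Divide your target by the pilot's proportion of seropositive, infected rats. If it is 40%, you need 24 ÷ 0.4 = 60, with some in reserve.

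5. Include mock-vaccinated, previously infected and formalin-inactivated vaccine groups. The experiment is interpretable only if the inactivated vaccine produces significantly more alveolitis than both negative controls. Carry a protective dose too, as enhanced pathology without culturable virus is known with protein vaccines.

6. Call a rat seropositive if either its binding or neutralization assay is positive before challenge. Compare infected seropositives, protected seropositives and infected seronegatives individually with every control. The first subgroup may sit slightly above the negative controls yet far below the positive one, which pooling could conceal.

7. Should regulators request A2, measure lung NS1 RNA by RT-qPCR relative to beta-actin. Score values above the geometric mean of mock-challenged rats plus ten standard deviations as positive, and verify that they follow nasal titers. Present these apart from culture results, since they do not demonstrate live virus.

In your pediatric discussions, state that favorable rat histology leaves infant risk unresolved.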